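Anyone buying the yeast Pichia X-33 would assume that "wild type" means it grows normally without amino acids. It does grow, but its histidine synthesis is impaired, a legacy of descent from a mutagenized strain. Growth rates measured without histidine therefore understate what the organism can do.

What I take from this is that a stock gets checked for the job it was selected to do. Other faults travel along unnoticed until someone measures the affected process and blames the experimental conditions.

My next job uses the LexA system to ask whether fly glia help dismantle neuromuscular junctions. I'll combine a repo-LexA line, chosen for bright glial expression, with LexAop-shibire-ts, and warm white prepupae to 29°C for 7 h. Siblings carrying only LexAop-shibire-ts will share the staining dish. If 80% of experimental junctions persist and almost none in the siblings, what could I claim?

Bright expression is my equivalent of the yeast's label: it says nothing about whether this line remodels synapses on time. Any inherited sluggishness would appear only in the experimental group, and I would call it a requirement for glia. I could claim only that the combined genotype arrests.

The related driver repo-GAL4 can leave 50–70% of junctions undismantled under these conditions without any shibire, while its UAS-only controls look nearly normal. That could come from GAL4, the insertion site or linked variants, so I can only suspect my LexA line. Nor is there a known supplement, like histidine, to put things right.

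I'll cross repo-LexA to the background strain on the same day as the other crosses, rear everything at 18°C, and shift it together. If the driver is harmless, those offspring should show almost no arrest. I'll report the excess over the higher control, and if the baseline is high, repeat with an independent driver tested alone.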